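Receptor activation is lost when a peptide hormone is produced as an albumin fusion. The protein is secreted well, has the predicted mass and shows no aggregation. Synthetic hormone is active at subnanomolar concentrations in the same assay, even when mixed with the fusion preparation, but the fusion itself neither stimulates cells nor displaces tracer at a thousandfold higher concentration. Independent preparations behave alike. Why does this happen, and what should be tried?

Most likely, the fusion blocks a hormone terminus needed for binding. The mixing control rules out an inhibitor. In order of likelihood:

1. The hormone needs a free end. Reverse the orientation, leaving no extra residues at that terminus.
2. Albumin obstructs the receptor. Add a flexible linker of 15 to 25 residues.
3. A modification or disulfide is wrong or missing. Check by peptide mapping, since intact mass easily misses absent C-terminal amidation.

To distinguish these, release the hormone through a protease site that leaves native ends, then assay it. Recovery implicates the attachment, while continued inactivity points to the peptide itself.

If amidation is required or both orientations fail, couple synthetic hormone to albumin's free cysteine through a position that tolerates substitution, or lipidate it to extend its half-life.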